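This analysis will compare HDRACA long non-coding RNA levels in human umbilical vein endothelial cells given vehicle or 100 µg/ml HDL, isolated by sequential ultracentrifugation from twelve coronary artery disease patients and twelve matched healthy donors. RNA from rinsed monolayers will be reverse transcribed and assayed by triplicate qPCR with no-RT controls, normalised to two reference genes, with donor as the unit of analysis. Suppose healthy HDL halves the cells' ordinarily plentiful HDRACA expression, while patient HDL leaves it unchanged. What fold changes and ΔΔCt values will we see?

Relative to vehicle, healthy HDL will give a fold change of about 0.5 and a ΔΔCt of about +1, while patient HDL will give a fold change of about 1 and a ΔΔCt near 0. Patient relative to healthy HDL will therefore be about twofold, with a ΔΔCt of −1.

These values follow from taking ΔCt as HDRACA Ct minus the mean reference Ct, subtracting the vehicle ΔCt, and calculating fold change as 2^(−ΔΔCt), assuming near-complete amplification efficiency. Halving the template delays detection by one cycle.

Could HDRACA carried in by the HDL shift these figures? To mask a halving, it would have to supply about half as much transcript as the untreated cells contain. Purified HDL carries only traces of RNA, mostly short species, while these cells express HDRACA plentifully and are rinsed before extraction, so any contribution will be negligible.

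We will average the triplicates, compare the twelve ΔΔCt values in each group, and read the one-cycle difference as a loss of HDRACA suppression by patient HDL.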